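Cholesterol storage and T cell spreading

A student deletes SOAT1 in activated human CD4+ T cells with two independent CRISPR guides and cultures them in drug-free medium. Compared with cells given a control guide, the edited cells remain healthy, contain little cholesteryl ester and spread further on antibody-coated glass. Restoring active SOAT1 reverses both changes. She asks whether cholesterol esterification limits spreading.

A hasty verdict that sphingolipids confound this result would assign a drug's side effect to a genetic experiment. That concern arises with the SOAT inhibitor avasimibe, which also suppresses glucosylceramide synthase in activated T cells. Its use calls for ceramide and hexosylceramide measurements and comparisons with pactimibe and eliglustat. These cells, however, received no inhibitor. The usual reasoning therefore holds: esters fell, the cells stayed healthy, two guides agreed and the enzyme rescued the phenotype. She should compare spreading within donors and conclude that esterification by SOAT1 limits it.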